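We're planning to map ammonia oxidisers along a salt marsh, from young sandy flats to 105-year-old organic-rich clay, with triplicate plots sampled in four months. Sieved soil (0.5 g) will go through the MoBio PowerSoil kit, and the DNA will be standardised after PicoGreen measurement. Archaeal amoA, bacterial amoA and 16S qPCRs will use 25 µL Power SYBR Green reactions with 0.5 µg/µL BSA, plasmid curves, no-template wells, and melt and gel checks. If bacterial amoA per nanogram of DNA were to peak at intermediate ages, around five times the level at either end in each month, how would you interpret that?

My first thought is whether humic substances could carve this shape out of a flat profile. To lower the old clay fivefold, they would have to delay amplification by about 2.3 cycles, and clean plasmid curves and melt peaks would not reveal that. However, PowerSoil removes much of this material, BSA protects against the remainder, and standardising the DNA will probably dilute the rich clay extracts most. I would also need a second explanation for the low values in young sand, where humics are scarce, although low-yield extracts may be diluted less. Inhibition that strong should also tend to depress 16S and archaeal amoA in the same extracts. I think it is unlikely to create the peak, and a tenfold dilution of a few extracts from each end would settle it cheaply.

Then I think about the denominator. Copies per nanogram tell me how well represented these bacteria are in the total extracted DNA, and old organic clay probably yields much more DNA than young sand. If it yielded five times as much per gram as the intermediate soil, the two would hold equal numbers per gram. Differences of severalfold are plausible, so this matters for any claim about population size, but it leaves the per-nanogram pattern intact. I would use the DNA yields and soil moisture to report copies per gram of dry soil as well.

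I would therefore read the result as a real, seasonally persistent, roughly fivefold relative enrichment of bacterial ammonia oxidisers at intermediate marsh ages, especially if the amoA to 16S ratio peaks there too. A plausible explanation is that these soils have more ammonium supply than the young sand and better aeration than the old clay. That remains a hypothesis, because elevation, flooding and salinity also vary with age, and gene abundance alone does not establish a peak in nitrification rate.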